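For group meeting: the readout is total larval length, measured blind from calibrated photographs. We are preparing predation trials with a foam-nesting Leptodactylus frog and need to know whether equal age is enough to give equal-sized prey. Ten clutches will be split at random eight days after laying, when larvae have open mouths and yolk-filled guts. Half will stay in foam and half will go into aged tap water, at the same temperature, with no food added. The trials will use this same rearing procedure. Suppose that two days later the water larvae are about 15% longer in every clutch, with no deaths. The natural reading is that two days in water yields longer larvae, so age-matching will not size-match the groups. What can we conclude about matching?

The claim at issue is that larvae of equal age differ in length under these two rearing conditions. If that is true, water larvae should be consistently longer than their siblings in foam, as in the supposed result. The question is whether the same pattern could arise without a real difference relevant to the trials.

Parentage and starting size are unlikely explanations, because each clutch is split at random. Ten clutches all differing in the same direction would occur by chance about twice in a thousand experiments. Temperature is shared, and the absence of deaths excludes selective loss of small larvae. Blind measurement from calibrated photographs deals with observer bias and scale. Posture could shorten an apparent length, but a 15% gap would require pronounced bending or tilting throughout one group, which would be conspicuous in the photographs.

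The lack of food might seem to make the result implausible. However, larvae with yolk-filled guts can lengthen on their reserves, and those kept in foam may slow their development. Some of the difference could also reflect water uptake or tail extension without any gain in dry mass. That would matter for a claim about tissue growth or nutritional value, but a larva that is longer for either reason is still longer when presented to a predator. Likewise, it makes no difference to matching whether water accelerates elongation or foam restrains it.

The remaining concern is whether the comparison carries over to the trials. It could fail if trial prey were fed or housed differently, but the same rearing procedure will be used. Foam larvae might begin to catch up once placed in water, although that would not undo a mismatch at the start of a trial.

The natural reading therefore holds. Given the supposed result, two days in water yields larvae about 15% longer than siblings left in foam, and age-matching will not match the groups for total length. Trial planning can proceed on that basis without a further rearing control.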